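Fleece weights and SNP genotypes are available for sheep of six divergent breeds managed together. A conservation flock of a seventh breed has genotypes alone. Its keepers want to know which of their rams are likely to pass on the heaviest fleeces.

Let centered genotypes X have shared, independent effects a with variance σ². Then y = μ + Xa + e, and u = Xa has covariance XX′σ². This is intercept-only GBLUP, so rank rams on predicted u.

Breed differences already enter through X. Fixed breed terms discard that information about a, usually worsening rankings within unseen breeds. Fixed principal components add unshrunk slopes, which occasionally extrapolate disastrously. Random folds contain no unseen breed and hide both problems. Empirical support is mixed, so compare specifications by within-breed accuracy, omitting each breed completely.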